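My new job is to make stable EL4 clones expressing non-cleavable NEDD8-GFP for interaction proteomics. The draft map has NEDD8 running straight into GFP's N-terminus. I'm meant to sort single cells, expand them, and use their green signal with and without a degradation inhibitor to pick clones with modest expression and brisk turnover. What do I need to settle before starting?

I should change the map first, inserting SIINFEKL between NEDD8 and GFP. The direct fusion is dim in EL4 cells, so a clone that looks modest could hold far more bait than I want. I could also discard good clones because their accumulation barely registers. With the spacer, MLN7243 produces a much clearer rise and untreated cells still destroy the protein quickly. SIINFEKL is an ovalbumin T-cell epitope, which I'll note on the stocks.

Before sorting, I'll test the pool beside a known fluorescent, destabilized GFP whose removal depends on ubiquitination. Each gets 3 h of DMSO or 10 µM MLN7243, followed by flow and a linear-range GFP blot from the same tube. I need intact fusion to accumulate, with added fluorescence per added protein close to the control's. A severalfold gap, or mainly free GFP at about 28 kDa, means working by blot while I revisit the junction.

I'll order the spacer construct today, and no clone gets rejected for a flat flow response until I've seen its band.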